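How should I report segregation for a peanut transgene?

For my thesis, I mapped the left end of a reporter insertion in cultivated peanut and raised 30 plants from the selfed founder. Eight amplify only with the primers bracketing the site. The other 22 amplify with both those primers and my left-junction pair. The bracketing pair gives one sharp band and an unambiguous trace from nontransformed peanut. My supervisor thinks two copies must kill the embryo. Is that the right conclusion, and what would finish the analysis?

You cannot conclude that until you know what the bracketing band contains in those 22 plants.

Peanut has two very similar subgenomes. Your clean trace came from DNA in which a perfect primer match could beat the related copy, or homeolog. A homozygote offers no such competition, since the insert puts both target alleles beyond the reach of your PCR. The homeolog can then produce a convincing "wild-type" band. How common this is remains uncertain, but you can test it directly.

Start by aligning the site with its homeolog and any paralogs. You need distinguishing bases under the primers' 3' ends and others between the primers. Also try to amplify the right junction, and note whether it fails.

Next, consider your counts. Under disomic inheritance, about seven of 22 carriers should be homozygous. Getting none has probability (2/3)^22, roughly one in 7,500, so something needs explaining.

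Now do the decisive test. Sequence the bracketing product from the carriers, and line it up against each related copy and the plant-derived stretch of your junction product. Reads with the target's diagnostic bases support hemizygosity. Reads that consistently carry the homeolog's bases identify probable homozygotes.

If you find the latter, rebuild the primers with extra 3' mismatches against the homeolog, even if that requires a wider interval. Verify that those plants become band-negative while their hemizygous siblings stay positive, and store DNA from one homozygote as a control.

If all the reads are on target, the insertion itself becomes the suspect, and a missing right junction would be a further hint. Report distorted segregation, describe a lethal deletion or rearrangement as a possibility only, and use another event for further work.

Finally, verify any call your thesis depends on by junction PCR of about 16 unselected selfed offspring. A normal hemizygote has a 99% chance of producing at least one negative, and a homozygote produces none. Do not substitute marker resistance, which an insertion elsewhere could confer.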